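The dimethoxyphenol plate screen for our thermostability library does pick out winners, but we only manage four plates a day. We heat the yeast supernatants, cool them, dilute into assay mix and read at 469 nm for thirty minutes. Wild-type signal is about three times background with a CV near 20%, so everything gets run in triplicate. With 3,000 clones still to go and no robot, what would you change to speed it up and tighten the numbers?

I'd drop the triplicates and stop letting plates occupy the reader. Screen each clone once, develop plates on the bench in the dark, and read only at the start and at thirty minutes, once you've confirmed linearity. Staggered three minutes apart, a dozen plates a day is realistic. With six wild-type and two empty-vector wells each, 3,000 clones fit on 35 plates. Regrow the top 5% and retest those in triplicate, heated and unheated, to separate stability from expression.

Next, raise the signal. Assuming this is an LPMO, try 1 mM dimethoxyphenol and 100 µM peroxide at pH 7.5 to 8, or the more sensitive hydrocoerulignone at about pH 6. Medium components can inhibit the reaction and free copper adds background, so test a supernatant dilution series alongside empty vector. If your assay mix uses phosphate, compare wild type in MOPS at the same pH, since phosphate suppresses the dimethoxyphenol signal of some LPMOs.

To locate the scatter, run one plate of pooled wild-type supernatant, half heated and half unheated. If both halves are tight, culture variation is responsible, so grow to saturation in humidified deep-well plates and score heated over unheated activity. If only the heated half scatters, use sealed PCR plates in a thermocycler with a heated lid. If both scatter, pipette at least 20 µL and spin out cells and bubbles.

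Finally, choose a heat step that leaves wild type about a third active, so winners stand out in single wells.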